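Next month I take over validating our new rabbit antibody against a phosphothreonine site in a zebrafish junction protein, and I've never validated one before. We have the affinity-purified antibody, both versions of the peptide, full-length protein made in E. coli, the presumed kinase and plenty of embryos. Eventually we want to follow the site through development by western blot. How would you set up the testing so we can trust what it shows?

I'd establish that the antibody needs the phosphate, needs your particular threonine and recognizes the right protein in embryos. Start making a threonine-to-alanine mutant now, and get an antibody against the total protein.

- Spot both peptides on nitrocellulose, from about 100 ng down to 0.1 ng, and try antibody at 0.1 to 1 µg/ml. Aim for roughly a hundredfold preference. If the plain peptide reacts, deplete the antibody against it and retest.

- Incubate 1 µg of wild-type or mutant protein with and without kinase, using 200 µM ATP and 10 mM MgCl2 for 30 to 60 minutes at 30 °C. Blot 20 to 100 ng. Only kinase-treated wild type should react. If it doesn't, check phosphorylation by mass spectrometry, since the kinase may be wrong. If untreated wild type also reacts, see whether lambda phosphatase removes the signal before blaming the antibody, as protein from E. coli may already carry some phosphate.

- Treat embryo lysate, prepared without phosphatase inhibitors, with lambda phosphatase, alongside a reaction with inhibitors added. The band should disappear only with active phosphatase, while total protein stays unchanged.

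- Preincubate the antibody with a hundredfold molar excess of each peptide. Only the phosphopeptide should block, though this alone doesn't establish the band's identity.

- Show that the band weakens or disappears in mutants or CRISPR-injected embryos, remembering that maternal protein can persist. If those are unavailable or die early, inject mRNA for tagged wild-type and alanine versions, then immunoprecipitate and blot them.

The embryo tests matter most, because an antibody can behave perfectly on purified material and still detect another phosphoprotein in lysate. If the signal is weak or crowded by other bands, immunoprecipitate the total protein first.

For the time course, deyolk quickly in cold buffer with phosphatase inhibitors, since yolk proteins are abundant and heavily phosphorylated, then lyse in hot SDS buffer. Start with 10 to 20 embryos per lane and block with 5% BSA in TBST. Use a dilution series to find the linear range, and report phospho signal relative to total across three independent clutches. Freeze aliquots of one positive lysate to run on every blot.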